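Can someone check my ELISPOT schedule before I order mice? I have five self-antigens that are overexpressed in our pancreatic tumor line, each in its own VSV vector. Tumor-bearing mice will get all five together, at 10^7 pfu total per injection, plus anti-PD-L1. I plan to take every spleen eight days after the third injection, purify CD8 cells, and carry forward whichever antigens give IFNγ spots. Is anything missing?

**Best answer:** Order enough mice for a second harvest, roughly 30 days after injection three, and let that one choose your antigens.

Day 8 suits T cells against the virus. Those against an encoded self-antigen may still be expanding weeks later, when you would expect everything to be winding down. You are also giving only 2 × 10^6 pfu of each vector, which can leave a real response below detection early on. Your schedule could throw away your best antigen.

On both dates, include mice given antibody only and mice given antibody plus 10^7 pfu of an irrelevant-antigen vector. Plate CD8 cells against each candidate's peptides, a VSV peptide, your tumor line and an unrelated line. Use the same cell density both times, adding a lower one late in case wells get crowded. Advance whatever beats its time-matched vector control, and give negatives a solo run at full dose.

Check that your controls will survive that long. Support for this timing is thin, so use your two harvests to see whether it holds in your model.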